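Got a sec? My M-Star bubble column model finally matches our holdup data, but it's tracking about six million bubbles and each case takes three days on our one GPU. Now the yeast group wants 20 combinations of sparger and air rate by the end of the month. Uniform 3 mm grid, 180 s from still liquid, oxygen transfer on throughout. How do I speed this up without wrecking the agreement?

Group the bubbles into parcels first, since tracking six million probably dominates the cost, and set the third-law coupling exponent to 1 when you do. M-Star's default of 0.5 (check your version) scales a parcel's force on the liquid by the square root of its bubble count, so ten bubbles push like three. That weakens circulation while kLa barely changes.

Twenty cases currently need 60 days, so I'd combine parcels with shorter runs:

- Try 10 bubbles per parcel, then 20 if the agreement holds. Large parcels make the forcing lumpy and can alter coalescence, so watch the bubble size distribution. Shrink them if the free surface becomes unstable or local gas fractions exceed one.
- Stop starting from still liquid. Where the setup allows, restart from the nearest air rate with the same sparger, allow two or three gas residence times, and average until mean holdup settles. Your existing trace will show how much of the 180 s you need.
- Calculate kLa from local kL and bubble area instead of waiting for oxygen to saturate. If the group needs dissolved oxygen maps, run transfer and uptake for the finalists only.

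Keep the 3 mm grid for now, because changing it alters both bubble coupling and dissipation. If parcels barely help, the fluid is the bottleneck, and 4 mm cuts that work about threefold but needs revalidating.

Before launching the batch, repeat your validated case with the faster settings, aiming for holdup and mean liquid speed within about 5% and kLa within 10% of the original. If time is still short, run each sparger at its lowest and highest air rates and fill in only the promising ones, or rent GPUs if your licence allows.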